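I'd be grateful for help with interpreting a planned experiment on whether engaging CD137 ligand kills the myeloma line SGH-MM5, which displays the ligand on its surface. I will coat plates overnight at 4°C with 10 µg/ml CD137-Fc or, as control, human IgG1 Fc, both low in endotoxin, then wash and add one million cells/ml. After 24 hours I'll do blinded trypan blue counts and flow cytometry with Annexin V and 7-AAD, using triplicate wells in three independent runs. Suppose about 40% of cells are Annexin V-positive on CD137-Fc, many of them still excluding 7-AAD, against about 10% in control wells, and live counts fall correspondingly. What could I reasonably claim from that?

I start with what Annexin V detects, which is accessible phosphatidylserine. Ruptured cells bind it too, but positive cells that exclude 7-AAD still have intact membranes, as expected in early apoptosis. Activation can expose phosphatidylserine reversibly, though that wouldn't also reduce live counts.

Could immobilised Fc be responsible, by crosslinking Fc receptors? Both surfaces carry it, so any toxicity should appear in the control, where 10% is an ordinary background for a cultured line. Alternatively, Fc might protect the controls, but the cells would then have to be about 40% apoptotic without it, and the fusion's Fc would have to fail to protect them. That seems very unlikely in a healthy culture. An uncoated well would confirm the baseline, but the comparison doesn't depend on it.

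I also consider whether live cells stick to CD137-Fc and get left behind, lowering counts and enriching the harvest for dying cells. Turning 10% into 40% would require leaving about five-sixths of the healthy cells on the plate. That would be obvious in the harvested wells and would cut live counts far more than the corresponding fall described. If ligand engagement did nothing, I would expect similar counts and about 10% staining on both coatings.

I would therefore claim that immobilised CD137-Fc kills SGH-MM5 cells within 24 hours, with features of apoptosis, raising Annexin V positivity about fourfold over the Fc control. Reverse signalling through CD137 ligand is the reasonable interpretation. Ligand knockout and caspase measurements would establish the mechanism, while claims about soluble agonists or other myelomas would need their own experiments.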